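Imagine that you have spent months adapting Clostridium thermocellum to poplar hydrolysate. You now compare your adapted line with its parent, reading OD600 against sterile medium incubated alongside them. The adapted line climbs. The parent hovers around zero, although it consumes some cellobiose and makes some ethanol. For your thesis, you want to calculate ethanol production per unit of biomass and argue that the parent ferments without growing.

Both aims depend on knowing the biomass, and you don't know it yet. Either strain can make the hydrolysate paler than your blank, even producing negative readings. Your parent might be growing just enough to offset that fading, and underestimated biomass inflates your ratio.

So repeat the comparison. Read each sample against water, spin it, read its supernatant the same way, and subtract. Check those differences against washed-pellet protein, because this correction needs testing on your material. Until then, call the parent's growth unresolved. Ethanol alone shows only activity.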